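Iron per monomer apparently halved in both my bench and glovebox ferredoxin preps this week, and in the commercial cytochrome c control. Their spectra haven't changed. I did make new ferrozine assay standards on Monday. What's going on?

Your new standards almost certainly contain about twice the iron you think they do. That doubles the calibration slope and halves every result, including the control. With unchanged spectra, your proteins are very likely fine.

1. Compare Monday's slope with an older one. The ferrozine complex has an extinction coefficient of about 27,900 M⁻¹ cm⁻¹ at 562 nm, so 10 µM iron in the final mixture should read 0.28 above the blank in a 1 cm cell. A reading near 0.56 confirms the problem.

2. Check the dilution arithmetic and bottle label. A missed twofold dilution would do it, as would the wrong formula weight. Weighing anhydrous ferrous sulfate as though it were the heptahydrate gives 1.8 times too much iron.

3. Remake the standards from a certified iron solution or fresh ferrous ammonium sulfate hexahydrate in dilute acid, and take them through the full assay.

If the new slope is correct and the old one was half that, your earlier results were overestimates. Fully digested cytochrome c should give one iron per molecule, though mild acid releases haem iron poorly. If both slopes agree, replace the ascorbate and check the digestion and protein assay.

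Once you have confirmed a calibration error, you can recalculate this week's results from the saved absorbances without using more protein.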